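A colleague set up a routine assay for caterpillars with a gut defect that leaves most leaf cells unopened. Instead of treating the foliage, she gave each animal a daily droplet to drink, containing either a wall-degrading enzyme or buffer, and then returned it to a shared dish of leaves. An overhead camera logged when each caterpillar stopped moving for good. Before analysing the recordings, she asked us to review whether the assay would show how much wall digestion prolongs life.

The essential change is to add droplets of inactivated enzyme and of an unrelated protein, and to expect both to save some caterpillars. An animal that cannot open leaf cells misses much of their protein, whereas protein in a droplet is immediately available. Her two groups would credit that nourishment to catalysis. We recommended a new run, as follows.

First, prepare buffer, active enzyme, boiled enzyme and serum albumin, with equal protein masses in the last three. Keep the volume and any wetting agent identical. A fifth group should drink the enzyme's breakdown product, to test whether that is itself nourishing.

Second, verify that the boiled stock is inactive and that the active stock works both in the droplet mixture and in the gut after feeding.

Third, pilot the protein controls. Support for partial rescue comes from a single insect and diet, and its size with droplets is uncertain. Failing a pilot, assume the midpoint and try values on either side.

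Fourth, calculate group size for the smallest difference worth detecting. For survival proportions p₁ and p₂, use n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)², which gives 80% power at a two-sided 5% level. Guesses of 20%, 50% and 80% call for about 36 animals per group, but a middle value of 35% calls for about 135. Multiply by 1 + (m−1)ρ, where m is the number per dish and ρ is their correlation.

Finally, analyse the camera's death times with a Cox model that accounts for dishes. Read catalysis from active versus boiled enzyme, and the general protein benefit from albumin versus buffer. Should boiled enzyme beat albumin, look for surviving activity or contaminants. Should protein help while the breakdown product does not, the enzyme probably works by freeing cell contents.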